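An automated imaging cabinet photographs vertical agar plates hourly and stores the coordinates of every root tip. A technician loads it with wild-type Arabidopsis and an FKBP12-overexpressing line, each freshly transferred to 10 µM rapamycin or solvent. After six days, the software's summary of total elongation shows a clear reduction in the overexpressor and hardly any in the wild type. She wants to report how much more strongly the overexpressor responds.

**Question 1. Why can't she take the answer from the summary?**

A total confounds how strongly growth is inhibited with how long inhibition lasts, however precise the camera. Wild-type roots can regain normal speed within a day or two, possibly because rapamycin precipitates, whereas FKBP12 overexpressors can stay inhibited. The summary may therefore conceal a real early response in the wild type.

**Question 2. What should she calculate from the stored coordinates?**

She should take the tip positions at transfer and every 24 hours as digital marks and measure the path between them. Each line's mean daily distance on rapamycin is then divided by its mean distance on solvent over the same hours. Matching both line and day allows for inherent differences in vigour and for roots speeding up with age.

**Question 3. Which days belong in the comparison?**

Her plotted ratios must settle this, since little is known about how generally fading occurs. If the wild-type ratio approaches 1 by day three, she should use the first two days for both lines, testing the line-by-treatment interaction on log growth while accounting for plate. She should describe persistence separately and display both complete curves.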